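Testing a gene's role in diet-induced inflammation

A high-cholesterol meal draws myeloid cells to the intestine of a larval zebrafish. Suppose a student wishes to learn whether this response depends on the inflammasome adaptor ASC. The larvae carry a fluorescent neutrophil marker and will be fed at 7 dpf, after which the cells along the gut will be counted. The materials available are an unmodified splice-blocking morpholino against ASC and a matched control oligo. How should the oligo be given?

The oligo should be added to the water. A dose injected into the egg is wearing off after about 5 dpf. Because morpholinos cross membranes poorly, gavage or a cell-penetrating conjugate may seem necessary, but in the larval intestine enough plain oligo reaches its target without either. Soaking in an ASC splice blocker lowers ASC mRNA in the gut cells that take it up and prevents myeloid cells from accumulating after the meal.

1. At 6 dpf, divide a clutch between 20 µM ASC morpholino and 20 µM control oligo.
2. Leave the larvae immersed for 24 hours.
3. Feed for 6 hours, keeping each oligo in the water throughout.
4. Count intestinal neutrophils blind and compare the groups, including unfed siblings to show the baseline.

The knockdown is partial. A reduced response therefore supports a role for the gene, whereas an unchanged one would not prove it dispensable. For a short feeding experiment at this age, plain immersion is the method to begin with.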